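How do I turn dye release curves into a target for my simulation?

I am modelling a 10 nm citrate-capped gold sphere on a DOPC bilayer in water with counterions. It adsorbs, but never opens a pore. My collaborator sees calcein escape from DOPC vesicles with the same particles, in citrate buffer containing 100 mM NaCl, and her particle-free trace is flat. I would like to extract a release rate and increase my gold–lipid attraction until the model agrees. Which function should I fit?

Hold off on tuning, because your intact bilayer may be correct. Citrate-capped gold binds and bends phosphocholine membranes with negligible leakage at low salt, but can release their contents in 100 mM NaCl. Her flat trace only shows that salt is insufficient by itself. You could end up building a salt effect into your attraction parameter.

Ask her to run four conditions from one vesicle batch: NaCl and sucrose, each with and without gold. She should hold buffer, pH and gold-to-lipid ratio constant, and match both media to the measured internal osmolarity. After Triton lysis, percentage release is 100 × (F − Fblank)/(FTriton − Fblank), with the blank from the same medium. Repeating without either osmolyte, alongside an osmotic leakage blank, checks whether sugar is protective.

If release needs NaCl, compare your present model with the low-salt curves, and add salt before targeting the saline ones. Also request light scattering and plasmon spectra in both media. Bilayer stiffening by ions is an unproven explanation, and aggregation, which a single sphere cannot represent, may contribute.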